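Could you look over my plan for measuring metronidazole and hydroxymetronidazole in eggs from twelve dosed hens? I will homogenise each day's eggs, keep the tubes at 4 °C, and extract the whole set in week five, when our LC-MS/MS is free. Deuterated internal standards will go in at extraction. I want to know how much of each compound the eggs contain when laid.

Put each homogenate straight into a −20 °C freezer, and book an earlier run so that none waits longer than a month. Both compounds hold steady for that period. In the fridge, a month typically costs homogenised egg over half its metronidazole and around three quarters of the metabolite, and low residues can vanish altogether. Your deuterated standards arrive too late to account for that. Should any tube spend weeks at 4 °C, report a positive as a minimum and a negative as inconclusive, and base your concentrations on the promptly frozen tubes.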